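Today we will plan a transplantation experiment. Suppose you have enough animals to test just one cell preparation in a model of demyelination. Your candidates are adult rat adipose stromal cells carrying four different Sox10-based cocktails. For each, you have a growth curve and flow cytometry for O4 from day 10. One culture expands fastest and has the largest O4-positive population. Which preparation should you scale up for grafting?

Notice that every candidate contains Sox10. That factor alone gives these cells both O4 and faster growth, so your apparent winner could be largely unconverted.

Before committing animals, wait until four weeks, because converted cells only start emerging around weeks three to four. Then image myelin-associated glycoprotein, or MAG. It comes on surprisingly early and is missing from the original cells, which already carry MBP, MOG, CNPase and O1. Rank preparations by their percentage of small, branched, MAG-positive cells against Sox10 alone, and confirm axon ensheathment in coculture before grafting.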